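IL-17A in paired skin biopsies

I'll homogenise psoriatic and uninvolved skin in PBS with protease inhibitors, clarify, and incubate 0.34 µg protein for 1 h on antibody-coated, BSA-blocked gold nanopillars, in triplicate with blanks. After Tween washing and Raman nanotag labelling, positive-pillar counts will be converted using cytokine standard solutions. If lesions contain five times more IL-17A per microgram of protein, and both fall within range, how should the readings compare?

Let's walk the sample through and ask what else each step does. PBS without detergent extracts soluble IL-17A while leaving much of the keratin behind, and clarification removes debris that could trap nanotags. The protease inhibitors are at working strength and should leave antibody binding largely intact. Some cytokine may stick to tubes, but both extracts receive the same handling and total protein load.

Next we reach the gold. Lysate thiols could disturb its coating, and skin proteins could cover capture sites or attract tags. However, we are applying only 0.34 µg of protein, which in a few tens of microlitres is roughly 10 µg/mL, thousands of times more dilute than serum. Small thiols are diluted along with it, and the surface is already covered with antibody and BSA. The BSA itself is not a meaningful source of human IL-17A signal. Tween removes loosely adsorbed material while sparing antibody-bound cytokine, and the tags require a second recognition event. Their distinctive Raman bands are read after most skin pigment has been washed away, while the blanks account for tags sticking to the chip.

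Could the remaining matrix still matter? A shared loss of recovery would shift both concentrations against clean standards but cancel in the ratio. To erase the difference, we would need fivefold poorer recovery specifically in lesions, or a lysate background much larger than the true signal. Neither is likely at this dilution. Finally, a pillar counts only once however many molecules it captures, but within the working range the standard curve handles that compression.

We should therefore expect lesions to read about five times higher in IL-17A per microgram after conversion, although raw positive-pillar counts may rise somewhat less. Spike recovery would help establish absolute accuracy, but the paired comparison should work as planned.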